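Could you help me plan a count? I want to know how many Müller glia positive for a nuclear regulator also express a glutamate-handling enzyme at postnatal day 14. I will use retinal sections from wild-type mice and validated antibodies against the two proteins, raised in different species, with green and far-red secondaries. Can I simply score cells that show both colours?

Yes. Overlap becomes circular when an antibody detects a reporter, such as a GFP fusion retaining part of its target. You are staining two native proteins in wild-type retina, so no such product exists.

Apply both antibodies, with routine single-primary and no-primary controls, and image the channels sequentially. Use confocal stacks to assign each nucleus to its surrounding cytoplasm. For each animal, divide double-positive Müller cells by all regulator-positive Müller cells, then summarize across animals. Report that fraction as your measure of co-expression.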